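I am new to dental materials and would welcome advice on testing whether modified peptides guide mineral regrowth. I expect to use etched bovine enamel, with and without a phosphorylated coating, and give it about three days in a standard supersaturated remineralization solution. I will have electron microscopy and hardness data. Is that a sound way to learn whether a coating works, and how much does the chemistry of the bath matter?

The bath can decide your answer. With two related peptides, three days in that kind of buffer leaves coated and bare bovine enamel similarly disordered, although both coatings guide ordered growth in artificial saliva. Relying on buffer could cost you a good coating.

Apply 25 µM preassembled peptide for 12 hours, then incubate for six days in commercial artificial saliva at 37 °C, exchanging it daily. Run bare and unmodified-peptide slices alongside, plus an effective coating if you can get one. Compare cross-sections and nanoindentation with sound and etched-only enamel. Success means a compact, ordered layer with most of the lost hardness back.

The reason for the difference is unresolved. Calcium phosphate may precipitate spontaneously and swamp the coating's influence, though that idea is untested. Alternatively, the buffer may lack growth modifiers that saliva could provide, such as magnesium or polymers. Dilution is therefore no assured cure, and comparing the two media would show only which suits your coating, without explaining why.

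Neither explanation changes the plan, so base your verdict on the six-day saliva test.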